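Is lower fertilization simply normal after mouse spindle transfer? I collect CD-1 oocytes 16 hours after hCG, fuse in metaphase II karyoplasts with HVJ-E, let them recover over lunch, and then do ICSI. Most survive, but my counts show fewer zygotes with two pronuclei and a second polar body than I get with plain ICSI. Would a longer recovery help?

Counts like these can arise when aspiration and fusion activate eggs, which then resume meiosis over lunch without sperm. HVJ-E does not rule this out, and waiting longer cannot reverse it.

Inject the intact recipient first, away from its spindle. Immediately give it 5–10 minutes in about 2.5 µM cytochalasin B, swap spindles, fuse promptly, and wash well. Normal zygotes per reconstructed egg can then approach your plain ICSI rate. Not every lab sees a gain, so split same-age eggs between the two orders and check.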